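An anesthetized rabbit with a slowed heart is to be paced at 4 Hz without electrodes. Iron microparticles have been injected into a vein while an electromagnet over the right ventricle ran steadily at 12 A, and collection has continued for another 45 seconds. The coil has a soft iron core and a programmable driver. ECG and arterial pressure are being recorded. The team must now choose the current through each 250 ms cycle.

**1. Most people would first add pulses on top of a small retaining current. Why is that a poor choice?**

It keeps the iron in place but nearly eliminates paced beats. Excitation probably comes from particles loosening and then colliding with the wall. A continuous pull prevents the loosening, so a large peak force is no assurance of capture.

**2. What should the team program instead?**

They should start with square pulses of 24 A, twice the collection current, for 40 ms, followed by 250 − 40 = 210 ms at a measured zero. The pause should fill most of the cycle, because brief interruptions also pace very poorly. Some washout is the price of capture.

**3. How can they tell an unsuitable waveform from an empty ventricle?**

They should change to brief, zero-baseline pulses without injecting more iron and watch arterial pressure, since the ECG will be distorted. If synchronized beats appear, the particles were there all along. This check matters because the timing rests on limited evidence from another species.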